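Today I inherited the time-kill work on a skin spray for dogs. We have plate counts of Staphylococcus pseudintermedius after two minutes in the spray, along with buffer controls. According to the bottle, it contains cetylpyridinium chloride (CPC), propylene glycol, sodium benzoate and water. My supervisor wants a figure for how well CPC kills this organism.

My habit would be to quote the spray's kill as CPC's, but that ignores inhibition by the other ingredients. Benzoate can blunt CPC, so the figure could be far too low. That evidence is narrow and viral, so I need to check it in staphylococci.

I will compare the spray, plain CPC, and CPC with benzoate added back, keeping concentrations, pH, organic load and timing equal and neutralizing promptly. A reproducible fall in log10(control count / surviving count) with benzoate means antagonism. My supervisor's figure must come from the plain CPC tubes.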